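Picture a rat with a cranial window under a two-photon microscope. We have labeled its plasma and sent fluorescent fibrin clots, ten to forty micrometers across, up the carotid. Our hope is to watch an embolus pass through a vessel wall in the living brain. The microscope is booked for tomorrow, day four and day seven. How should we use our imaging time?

Start imaging now. By tomorrow, those clots may be undetectable both inside and outside the vessels, whichever microscope you use. A week's schedule suits clots in mice or plastic beads in rats.

Locate clots immediately, then revisit them repeatedly over the first six hours and again at twenty-four. Treat this as a pilot, because the rat evidence is slim. In subsequent animals, add a small dose of polystyrene beads in another color. They verify delivery when the fibrin has gone, and you can follow their passage through the wall all week.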